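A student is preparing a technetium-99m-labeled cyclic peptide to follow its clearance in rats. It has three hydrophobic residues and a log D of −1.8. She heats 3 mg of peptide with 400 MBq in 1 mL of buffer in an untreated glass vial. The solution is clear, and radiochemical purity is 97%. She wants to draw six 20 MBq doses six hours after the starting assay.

**When does glass seriously reduce a peptide tracer's recovery?** With only a few micrograms of a peptide bearing hydrophobic residues, the wall can retain most of it, even at negative log D.

**Does that apply here?** No. Her 3 mg vastly exceeds what a small vial's surface can bind, so she needs neither silanized glass nor extra carrier.

**Will she have enough?** Yes. The usual calculation over one half-life gives 400 × 0.97 × 0.5 = 194 MBq. That comfortably covers 120 MBq plus routine transfer losses.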